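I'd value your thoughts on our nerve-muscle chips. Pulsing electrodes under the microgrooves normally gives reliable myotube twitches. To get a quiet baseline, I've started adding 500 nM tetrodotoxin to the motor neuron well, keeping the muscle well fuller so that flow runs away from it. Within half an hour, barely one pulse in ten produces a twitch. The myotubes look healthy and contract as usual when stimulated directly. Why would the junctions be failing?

The junctions are probably fine. It's more likely that tetrodotoxin is blocking the axons in the microgrooves, where your pulses need sodium channels to start a spike. A fuller muscle well protects the muscle, but toxin can still reach the neuronal ends of the grooves and spread further as the levels equalise. Direct stimulation bypasses the axons, so those contractions can remain normal.

To check, stimulate the axons on the muscle side of an affected chip, below the strength that drives myotubes directly. Twitches would show that the junctions work. Then wash the neuronal well three or four times and look for recovery over 30 to 60 minutes. If there is none, run a vehicle-only chip with the same volumes, pulsing every 10 to 20 seconds, to test for rundown from handling or repeated stimulation.

For a quiet baseline, I'd replace the toxin with 10 µM NBQX and 50 µM D-AP5 in the neuronal well. These reduce glutamatergic drive while sparing conduction and cholinergic transmission. Any remaining twitches may come from intrinsic motor neuron firing or the myotubes themselves, and those that survive about 10 µM tubocurarine at the end are myogenic.

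If you need tetrodotoxin, titrate up from about 10 nM, maintain the level difference and use the electrodes nearest the muscle. Otherwise, you can skip drugs and count only twitches time-locked to the pulse.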